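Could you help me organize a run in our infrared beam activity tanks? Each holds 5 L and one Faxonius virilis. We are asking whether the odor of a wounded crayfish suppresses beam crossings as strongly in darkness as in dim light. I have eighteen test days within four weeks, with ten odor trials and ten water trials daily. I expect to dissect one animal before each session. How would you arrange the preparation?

Dissect just once, because promptly frozen wound rinse works for roughly a month. Eighteen separate donors would waste animals and mix donor differences into day effects. Chill and kill three, including both sexes, and rinse their cut claws and abdomens with 100 mL of water per animal. Filter, combine, and freeze straight away at −20°C in 12 mL aliquots. Dilute one thawed aliquot to 120 mL daily, delivering 10 mL per tank within 3.5 hours. Freezing has not worked for every lab, so confirm that cue outperforms water both early and late.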